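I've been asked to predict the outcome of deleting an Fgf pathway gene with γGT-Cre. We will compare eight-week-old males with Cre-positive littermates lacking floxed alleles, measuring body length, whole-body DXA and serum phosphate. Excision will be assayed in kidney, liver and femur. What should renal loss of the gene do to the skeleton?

Cre toxicity is the obvious worry, but the controls carry Cre too.

What bothers me is naming an intervention after one target when few alternatives have been surveyed. Whatever else it hits contributes under that name. The anti-Ly6G antibody, meant to remove neutrophils, also lowers eosinophils in allergic lungs, probably directly, and neutrophils get the credit.

My equivalent of the eosinophil is the spine, which contributes to both skeletal readouts. Malformed vertebrae could shorten the mice and shift projected density in either direction, so I can't predict a purely renal result.

γGT-Cre can recombine in spine even with a negative femur. That probably deforms vertebrae when the floxed gene is Fgfr1, but I can't assume that for our gene. I'll add separate lumbosacral samples from several mice, score tails at birth, and radiograph even normal-looking animals. If the spine is positive, I'll base any systemic claim on excision-negative femurs, backed by minerals and hormones.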